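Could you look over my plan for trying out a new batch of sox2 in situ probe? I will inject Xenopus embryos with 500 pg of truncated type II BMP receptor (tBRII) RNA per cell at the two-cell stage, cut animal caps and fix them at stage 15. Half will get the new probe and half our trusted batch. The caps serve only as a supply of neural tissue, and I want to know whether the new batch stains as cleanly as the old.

Your plan suits the job. The time to worry about tBRII is when you credit an outcome to BMP inhibition alone, because in animal caps it suppresses Activin/Nodal signaling too. Results differ between labs, so for that kind of claim you would blot phospho-Smad2 and phospho-Smad1/5/8 in your own caps. If both fell, you would try a lower dose, change reagents or describe the treatment as dual inhibition.

Your caps, though, are just a source of neural tissue. A probe binds sox2 transcripts whichever pathway brought about their expression, and your trusted batch will show that the transcripts are there. No phospho-Smad result could change your verdict on the probe.

Divide caps from one clutch between the two batches, and match the probe concentration, hybridization conditions and color development time. Include uninjected caps, which should stain weakly if at all, and a sense probe to show background. Inject as planned, and accept the new batch if its signal and background match those of the old one.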